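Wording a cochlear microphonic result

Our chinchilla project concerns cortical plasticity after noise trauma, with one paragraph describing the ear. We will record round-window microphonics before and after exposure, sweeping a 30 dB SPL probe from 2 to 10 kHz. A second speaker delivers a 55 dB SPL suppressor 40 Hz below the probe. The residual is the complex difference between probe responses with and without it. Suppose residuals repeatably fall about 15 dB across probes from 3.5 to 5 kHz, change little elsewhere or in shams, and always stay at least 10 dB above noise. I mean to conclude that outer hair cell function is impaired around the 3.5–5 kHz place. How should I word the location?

A round-window electrode favours nearby basal hair cells, so an ordinary microphonic at 4 kHz says little about the 4 kHz place. Whether that objection applies here depends on what the subtraction isolates. Basal cells responding well below their best frequency should behave almost linearly at these levels, and their contribution cancels. What remains comes mainly from where the suppressor alters the probe response. With a 30 dB probe and a moderate suppressor only 40 Hz away, that should be near their shared excitation peak.

The 55 dB tone does excite a broader region than the probe, and electrode weighting could pull the effective source somewhat basally. This limits the sharpness of the boundaries, but your word "around" already allows for it. The 40 Hz offset is only about 1% of the probe frequency and is negligible on the cochlear map.

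Because the residual is a vector sum, altered phase cancellation could produce a dip without local impairment. That is a strained explanation for a repeatable 15 dB loss spanning half an octave after exposure. Electrode drift or a conductive loss would be expected to affect a broader range, and the stable flanking frequencies and shams argue against both. Separate speakers minimise interaction within the sound source, and a 10 dB margin keeps the noise floor from dictating the result.

Finally, neural potentials can contaminate round-window recordings, but phase locking is weak at these frequencies, making outer hair cell currents the likely source. Either reduced transduction or reduced amplification could lower the residual, and "function" covers both without claiming cell death.

Keep the location as you intended: "Residual cochlear microphonics fell by about 15 dB for 3.5–5 kHz probes, indicating impaired outer hair cell function around the 3.5–5 kHz place." Given those results, I am confident this approximate localisation is sound for your paragraph on the ear.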